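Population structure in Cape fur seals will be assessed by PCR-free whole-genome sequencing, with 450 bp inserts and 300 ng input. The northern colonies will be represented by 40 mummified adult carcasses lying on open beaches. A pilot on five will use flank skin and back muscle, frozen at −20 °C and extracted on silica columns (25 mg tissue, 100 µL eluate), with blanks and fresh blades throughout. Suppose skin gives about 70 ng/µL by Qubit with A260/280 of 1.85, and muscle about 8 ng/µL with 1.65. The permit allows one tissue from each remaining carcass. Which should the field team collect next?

The choice depends on which tissue supplies enough seal DNA in molecules that can be sequenced without amplification. Quantity alone excludes neither. Skin yields about 7 µg per extraction and muscle about 800 ng, both above the 300 ng input. The purity difference also carries little weight, because absorbance ratios are unreliable near 8 ng/µL and modest protein carryover is removable during bead cleanup.

The origin of the DNA is less easily dismissed. Qubit measures bacterial and fungal DNA as readily as seal DNA, and clean microbial DNA also gives a ratio of 1.85. Skin exposed to sand, spray and fog may be heavily colonised, which blanks and fresh blades cannot reveal or prevent. Yet muscle beneath blubber stays warm and wet longer after death, so its low yield may reflect putrefaction, while skin may have dried early enough to preserve its nuclei. Either tissue could have the higher host fraction.

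Molecular condition is equally unmeasured. Fragments of 100 bp register on Qubit but cannot supply 450 bp inserts. Exposed skin may also have received months of sunlight, particularly where fur has slipped, leaving pyrimidine dimers that dead cells cannot repair. Such DNA can look long and ligate normally, yet stall the polymerase that first copies each library strand on the flow cell. Muscle is shielded from ultraviolet light, although not from hydrolysis. A size trace alone would therefore leave the comparison unresolved.

These are risks rather than demonstrated faults, but they could reverse a ninefold advantage in yield, and the permit makes the choice irreversible for 35 animals. Carcasses already mummified should change little during a short delay.

Collection should therefore wait for shallow sequencing of the ten existing extracts using the intended PCR-free preparation. The team should then take whichever tissue gives more uniquely mapped seal sequence per unit of input at acceptable insert lengths. Confidence is high that the present figures cannot identify that tissue.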